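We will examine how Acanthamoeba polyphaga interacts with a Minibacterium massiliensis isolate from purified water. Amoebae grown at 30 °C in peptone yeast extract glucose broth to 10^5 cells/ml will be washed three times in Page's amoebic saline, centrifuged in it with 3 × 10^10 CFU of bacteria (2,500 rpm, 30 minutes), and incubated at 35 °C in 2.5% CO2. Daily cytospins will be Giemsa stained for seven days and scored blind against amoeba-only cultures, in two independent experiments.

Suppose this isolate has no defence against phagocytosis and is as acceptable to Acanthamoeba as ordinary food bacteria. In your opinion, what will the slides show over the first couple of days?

Acanthamoeba readily engulfs bacteria in Page's saline, which is a usual medium for feeding it on them. Could three washes and a spin stop it feeding? That would require lasting damage to most trophozoites, but they tolerate this routine handling and resume activity within roughly an hour. Starvation-induced encystment takes much longer, and these cultures have abundant food. The bacterial excess is so large that many will remain outside despite active grazing.

Over the first two days, expect intact trophozoites with bacteria in food vacuoles, some faint or fragmented from digestion, without progressive intracellular multiplication or amoebal lysis. Amoeba-only controls will lack these inclusions and may begin to encyst.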